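A label has a size and a surface, and either can change its carrier's dealings with other molecules. Some light-driven ion pumps, for example, lose their current when a fluorescent protein is fused straight onto the C terminus, perhaps through obstruction or poor trafficking. An experimenter with only that construct blames the pump for the label's effect.

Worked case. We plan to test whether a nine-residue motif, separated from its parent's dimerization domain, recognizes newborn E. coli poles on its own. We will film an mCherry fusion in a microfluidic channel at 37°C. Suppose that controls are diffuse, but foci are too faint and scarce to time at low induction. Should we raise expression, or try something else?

As with the pump, everything rests on one fusion, whose behaviour may belong partly to the label. Here, though, the label may give rather than take. Nominally monomeric mCherry appears to self-associate and can mimic the missing domain, even with tag-only and point-mutant controls diffuse. Weak association grows with concentration, so stronger induction could improve the films while falsely suggesting that the motif acts alone.

Before raising expression, change the tag's ability to pair. Rebuild the fusion with superfolder GFP bearing lysine at position 206, where the original has valine. Compare it with dimerizing versions bearing alanine at 206 or tyrosine at 149, at similar concentrations and alongside the free tags. If the monomeric fusion forms foci, film that. If only the dimerizing fusions do, report their arrival times as those of a dimerized motif.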